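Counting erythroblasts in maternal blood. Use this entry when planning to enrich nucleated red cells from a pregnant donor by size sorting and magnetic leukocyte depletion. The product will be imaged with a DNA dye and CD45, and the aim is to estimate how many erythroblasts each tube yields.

DNA signals come from nuclei, with or without a surrounding cell. In size-sorted, leukocyte-depleted healthy and melanoma blood, bare nuclei form roughly half the nucleated background. In pregnancy, allow for them without assuming that share.

1. Inspect about 100 marker-negative events from identically processed healthy blood, because brightfield reveals missing cytoplasm. If many lack it, confirm that concanavalin A selects them.
2. Tally concanavalin A-positive events lacking CD45/CD16, glycophorin A and CD41 separately, since bare nuclei would inflate the yield.
3. Report as erythroblasts only nucleated events positive for glycophorin A alone.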